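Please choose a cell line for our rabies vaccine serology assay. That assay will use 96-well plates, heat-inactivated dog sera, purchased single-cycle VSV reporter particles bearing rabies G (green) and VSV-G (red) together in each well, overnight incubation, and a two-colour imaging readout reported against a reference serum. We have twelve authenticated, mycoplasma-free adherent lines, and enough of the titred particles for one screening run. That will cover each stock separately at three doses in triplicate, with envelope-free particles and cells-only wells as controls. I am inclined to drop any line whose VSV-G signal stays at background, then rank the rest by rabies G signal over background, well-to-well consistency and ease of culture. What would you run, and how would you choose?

I need a line that gives a countable signal from both particles overnight, so my first question is whether the VSV-G filter could discard a good candidate. A line might admit rabies G particles well while taking up VSV-G poorly. That would matter if I were studying tropism, but my assay needs red in every well to distinguish rabies neutralisation from toxicity or nonspecific inhibition. A line without red is unusable however bright its green. A dead red stock would show itself by failing across the whole panel.

Could the green signal mislead me? Residual VSV-G from production can give entry unrelated to rabies G, but the envelope-free particles give me a reasonable estimate of that background, and cells-only wells cover autofluorescence. Saturation could flatten the differences between lines, though three doses should reveal it. Triplicates will give only a rough measure of consistency, so I shouldn't make much of small differences.

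The screen does leave me assuming that stocks tested separately will behave similarly together. They could compete within cells or provoke an antiviral response, but the particles cannot spread, and at a dose that infects a minority of cells, few will receive both. I think a large change in ranking is unlikely. The reference serum will also face the same mixture as the samples. Dog serum might affect some lines more than others, but heat inactivation removes complement activity, and the red channel is there to flag general inhibition. Neither concern justifies diverting my limited particles.

I'll run the screen as planned, drop lines whose VSV-G signal stays at background at all three doses, and rank the rest by rabies G signal over background at an unsaturated dose. Among those near the top, I'll take the most consistent, with ease of culture settling a tie.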